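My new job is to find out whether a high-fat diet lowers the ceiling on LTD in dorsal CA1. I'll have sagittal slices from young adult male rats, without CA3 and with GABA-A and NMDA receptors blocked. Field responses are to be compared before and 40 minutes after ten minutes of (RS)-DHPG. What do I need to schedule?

I'd normally reach for 100 µM, but that gets these slices only about halfway to the ceiling. Less LTD there might just mean that the diet reduces sensitivity to DHPG.

I therefore need separate slices at 0, 10, 30, 100 and 300 µM, 1 mM and 3 mM for each diet. High concentrations must leave fibre volleys steady, and combined mGlu1 and mGlu5 blockade must prevent their LTD. After checking that the top two agree, I'll fit variable-slope curves and judge the ceiling by their maxima, comparing EC50s separately.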